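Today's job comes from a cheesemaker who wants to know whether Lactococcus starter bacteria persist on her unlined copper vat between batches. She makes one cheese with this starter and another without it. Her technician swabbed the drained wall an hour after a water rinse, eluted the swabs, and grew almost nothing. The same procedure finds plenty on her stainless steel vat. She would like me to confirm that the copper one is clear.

Before I sign anything, I need to know what an empty swab plate means on this metal. The steel result shows that the technician can collect cells, but not that copper-injured cells survive collection. Such cells probably die during rubbing and vortexing while remaining able to recover on gel. With laboratory bacteria, contact plating can give 100–1,000 times more colonies from copper. I do not know the factor for Lactococcus in milk residue, so I will have to measure it.

I will mark equal, separate patches in both vats and sample them an hour after rinsing. Half will get contact plates and half will get swabs, using the same suitable agar and incubation. All the eluate will be plated.

For each vat I will work out G = mean log10(contact count) − mean log10(swab count), then subtract the steel value from the copper value. Blank swabs will give me only a lower bound.

Since her question is whether anything can still grow, I will base my answer on the contact plates. For now, I can only say that swabbing detected very little.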